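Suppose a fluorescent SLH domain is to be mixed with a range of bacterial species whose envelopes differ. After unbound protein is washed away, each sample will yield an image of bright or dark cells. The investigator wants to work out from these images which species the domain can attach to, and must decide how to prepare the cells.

The usual preparation adds EDTA throughout to equalize wall access, which wrongly assumes that treatment can only reveal binding.

A cell is bright when probe attaches and survives washing in the conditions used. Darkness in EDTA therefore has two possible sources: the probe never labels that strain, or it labels only untreated cells. The second case is real. The LysBT1 SLH domain labels Escherichia coli BL21(DE3) and Geobacillus stearothermophilus, and 10 mM EDTA abolishes both signals. Whether this reflects ligand loss or removal of cations, possibly nonspecific bridges, is unsettled, as is its reach to other domains.

Since both sources give the same treated image, separating them requires an untreated one. Halve each washed, exponential-phase culture, and incubate with 0.16 µM probe in 50 mM Tris-HCl, pH 7.4, for one hour at 37°C, with and without 10 mM EDTA. Wash twice and image at equal exposure beside tag-only and native-host controls.

The scoring rule follows. Count labeling in either half as binding, and report none detectable only when both halves are dark and the host labels.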